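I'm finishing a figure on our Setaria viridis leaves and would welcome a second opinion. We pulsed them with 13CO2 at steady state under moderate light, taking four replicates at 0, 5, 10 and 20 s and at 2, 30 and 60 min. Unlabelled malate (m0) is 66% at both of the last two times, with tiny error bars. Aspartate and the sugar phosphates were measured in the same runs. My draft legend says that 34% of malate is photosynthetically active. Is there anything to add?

Change that to "at most 34%" for now. Tight replicates show that the plateau is reproducible, but it may combine C4 cycle malate, which labels in seconds, with other malate that labels over minutes. The active share could be less than half your figure.

You already have the data to separate them. Aspartate is nearly all photosynthetic and draws on the same oxaloacetate, so it tracks how far the fast pool has labelled.

First, make sure aspartate m0 heads towards zero in a single phase, reaching about 10–20% or less at two minutes. Next, take your sixteen samples from 0–20 s, without averaging, and fit malate m0 (%) = a + b × aspartate m0 (%). Leave out later samples, where slower pools can bend the line, and look over the residuals. Put 100 − a in the legend, with its confidence interval.

Show the 34% beside it. Other groups' results are mixed, and only that comparison will tell you whether the gap matters in your plants. Mention also that the fit underestimates the pool if active malate lags behind aspartate.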